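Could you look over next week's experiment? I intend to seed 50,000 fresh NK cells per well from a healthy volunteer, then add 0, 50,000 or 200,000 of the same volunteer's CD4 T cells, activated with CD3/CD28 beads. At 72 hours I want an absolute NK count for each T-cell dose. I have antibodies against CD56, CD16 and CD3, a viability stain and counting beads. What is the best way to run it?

Your counts will come from cells that have spent three days in contact, during which a fraction of NK cells pick up CD3 from activated CD4 T cells and many become CD4-dim. A CD3−CD56+ gate would miss roughly 5–40% of the NK cells in mixed wells, distorting your dose curve. Before seeding, stain the NK cells with 5 µM CFSE for 10 minutes at room temperature and wash. Record CD3 at harvest without excluding on it. At all three doses, count live, CFSE-positive singlets, including those dimmed by division.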